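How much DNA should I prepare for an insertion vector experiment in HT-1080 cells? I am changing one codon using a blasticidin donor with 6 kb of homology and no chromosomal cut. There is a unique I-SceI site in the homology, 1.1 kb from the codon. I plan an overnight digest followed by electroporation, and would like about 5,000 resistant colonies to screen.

Digesting first is the standard move because DNA ends encourage integration, but in electroporated fibrosarcoma cells it can reduce colony yield roughly threefold and leave you without targeted clones. Poor survival of linear DNA is one possible reason.

Let the cells do the cutting. For each 0.8 mL electroporation, prepare 10 micrograms of circular donor and about 13 micrograms of a nuclear-localized I-SceI expression plasmid. Keep your spacing, since edits much closer to the break are often lost.

For planning, assume one resistant colony per thousand viable cells. At 100,000 viable cells per dish, you need 5,000 / (0.001 × 100,000) = 50 dishes, compared with around 150 for digested donor. Expect only a handful of edited clones, and verify both junctions and the codon.

This advice has a slim evidence base, so run a pilot with both preparations and uncut donor alone, topping up with empty vector to equalize DNA. Plate about 500 cells from each without blasticidin to measure plating efficiency. Your colonies per cuvette will then tell you how many electroporations to prepare.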